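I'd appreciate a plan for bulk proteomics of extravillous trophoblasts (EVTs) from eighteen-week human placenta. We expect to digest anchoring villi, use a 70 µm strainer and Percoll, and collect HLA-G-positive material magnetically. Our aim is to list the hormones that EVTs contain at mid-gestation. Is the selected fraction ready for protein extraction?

Ordinarily you would extract it all, but that measures everything retained. In first-trimester digests, this selection can recover syncytiotrophoblast fragments, so misassigned hormones are a risk at eighteen weeks too.

Check about 600 Hoechst-stained objects for multinucleated bodies that aren't simply clumps. If you find any, hand-pick the smaller, mononucleated cells under a microscope and compare them with whole eluate by CGB qPCR as an indicator of syncytial contribution. Picking may not supply enough for proteomics, so if fragments matter, try a roughly 20 µm strainer and recount fragments and EVTs before extracting.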